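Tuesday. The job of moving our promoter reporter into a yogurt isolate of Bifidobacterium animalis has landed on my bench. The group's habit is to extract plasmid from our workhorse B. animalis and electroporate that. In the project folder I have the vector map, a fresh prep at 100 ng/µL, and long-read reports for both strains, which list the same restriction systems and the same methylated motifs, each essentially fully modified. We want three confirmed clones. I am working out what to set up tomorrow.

The thing to settle is whether the workhorse marks DNA the way the yogurt isolate expects. A shared species name would not tell me that. When two strains differ in their restriction and methylation systems, plasmid passed from one can arrive unprotected in the other, and can even give fewer colonies than an unmethylated prep. If the name were all I had, I would be streaking out dam⁻ dcm⁻ E. coli today.

I have the methylation reports, though, and they agree motif for motif, with essentially complete modification. The isolate's recognition sites on this plasmid should therefore be covered, and there are no extra marks for it to treat as foreign. The group's habit is right for this pair, and stripping off the methylation would only remove useful protection.

Tomorrow I will add 2.5 µL of the prep, which is 250 ng, to 100 µL of cold competent cells and pulse as usual, with a blank beside it. After anaerobic recovery and two to three days of selection, I will pick three colonies and confirm the reporter.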